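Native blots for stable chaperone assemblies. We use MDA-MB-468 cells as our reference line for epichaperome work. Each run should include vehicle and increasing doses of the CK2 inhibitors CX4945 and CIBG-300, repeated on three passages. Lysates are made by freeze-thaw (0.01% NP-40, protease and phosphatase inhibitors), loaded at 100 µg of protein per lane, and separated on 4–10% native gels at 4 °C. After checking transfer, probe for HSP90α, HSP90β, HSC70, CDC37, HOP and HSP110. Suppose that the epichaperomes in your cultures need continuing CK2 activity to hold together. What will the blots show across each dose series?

If the assemblies need continuing CK2 activity, I expect inhibition to let cellular phosphatases remove the supporting phosphates, releasing the components into smaller complexes. Mild lysis and cold native gels should preserve that difference, with the phosphatase inhibitors limiting further change after harvest.

Could the bands fade simply because treated cells contain less chaperone? That would require a large fall in several abundant, generally long-lived proteins relative to total protein, since I am loading 100 µg throughout. That seems unlikely while the cells remain viable. Depletion would also tend to weaken the ordinary, faster-migrating forms, whereas disassembly should spare them. A denaturing blot of the same lysates would confirm this, but I don't expect abundance to drive the result.

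So I expect strong high-molecular-weight bands in the vehicle lanes, fading progressively with increasing CX4945 or CIBG-300, for HSP90α, HSP90β, HSC70, CDC37, HOP and HSP110. The HSP90 dimer and other smaller species should persist and may strengthen where the antibodies detect them well, while total levels stay roughly constant. The two inhibitors need not act at the same concentrations, but both should show dose-dependent loss of epichaperomes.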